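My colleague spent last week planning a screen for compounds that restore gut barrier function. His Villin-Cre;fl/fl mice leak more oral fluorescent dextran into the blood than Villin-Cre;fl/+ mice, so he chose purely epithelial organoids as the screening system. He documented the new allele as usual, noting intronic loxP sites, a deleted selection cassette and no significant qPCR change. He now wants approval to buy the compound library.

**Review:** The purchase should wait, because the epithelial origin of the leak is unproven. An allele with all those credentials can still be nearly null without Cre. The fault could then lie in immune or stromal cells, which these organoids lack.

He should first measure gut protein and dextran leakage in Cre-negative fl/fl mice, beside matched wild types and his two groups. Normal results justify the organoids. Intermediate leakage leaves only the Cre-dependent excess attributable to epithelium. Equal leakage with depleted protein calls for epithelial rescue or a better allele before choosing a screening system.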